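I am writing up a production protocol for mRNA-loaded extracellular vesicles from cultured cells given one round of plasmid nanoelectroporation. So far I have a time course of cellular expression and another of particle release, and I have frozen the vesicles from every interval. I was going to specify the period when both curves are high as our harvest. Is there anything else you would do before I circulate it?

A window chosen from those curves could exclude your best-loaded vesicles and include poorly loaded ones. Vesicle mRNA can peak around 8 hours, some 4 hours ahead of release, then plunge while both your curves remain high. Timing may vary between systems, so thaw your samples, including the earliest. Measure transcript copies, M, in DNase-treated RNA, with controls lacking reverse transcriptase, and pair each value with its particle count, N. Starting from poration, compute ΣM and ΣM/ΣN for successive endpoints. Specify the endpoint beyond which you gain particles but hardly any copies.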